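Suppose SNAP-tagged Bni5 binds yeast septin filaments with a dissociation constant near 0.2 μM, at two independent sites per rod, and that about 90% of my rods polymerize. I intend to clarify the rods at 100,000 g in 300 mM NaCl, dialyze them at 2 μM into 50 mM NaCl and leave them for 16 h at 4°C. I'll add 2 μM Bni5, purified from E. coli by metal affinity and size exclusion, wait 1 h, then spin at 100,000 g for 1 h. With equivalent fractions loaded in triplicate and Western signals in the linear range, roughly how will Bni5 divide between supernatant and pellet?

I start with capacity: 2 μM rods supply 4 μM sites, about 3.6 μM of them in filaments, so 2 μM Bni5 cannot saturate them. Assuming these are final concentrations and soluble rods bind equally well, I solve (2 − B)(4 − B) = 0.2B and get about 1.83 μM bound. Nine tenths of that, or 1.65 μM, is on filaments. An hour should be ample for binding, and filaments pellet with their surrounding equilibrium largely undisturbed.

Could tagged Bni5 sediment by itself? A protein of roughly 70 kDa and 3–4 S moves only about a millimetre in this spin, and just 0.17 μM is free, so its contribution is small. Aggregates would pellet, but they would need to make up a large share of the preparation to distort the split, which is unlikely after size exclusion. A Bni5-only spin in the same buffer would measure that background.

I also consider salt arriving with Bni5, but a small addition from concentrated stock should leave the filaments intact.

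I expect roughly 80–85% of Bni5 in the pellet and 15–20% in the supernatant, with the soluble portion divided about equally between free protein and protein bound to unpolymerized rods.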